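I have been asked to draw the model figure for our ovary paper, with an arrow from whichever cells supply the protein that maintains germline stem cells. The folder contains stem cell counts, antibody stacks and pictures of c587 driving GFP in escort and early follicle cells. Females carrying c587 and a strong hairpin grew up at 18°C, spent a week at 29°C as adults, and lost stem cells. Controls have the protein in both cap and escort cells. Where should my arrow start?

I can't choose escort cells from the GFP pictures. Gal4 can drive effective RNAi without visible GFP, so with c587 I should expect depletion in cap cells too, despite the cool rearing.

First I'll identify cap cells by position and shape, then divide their background-subtracted staining by that of control cap cells on the same schedule. If it is reduced, the phenotype could originate in cap cells, escort cells or both, and I'll draw two dashed arrows. A single arrow needs another driver or cell-specific rescue, also checked by staining.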